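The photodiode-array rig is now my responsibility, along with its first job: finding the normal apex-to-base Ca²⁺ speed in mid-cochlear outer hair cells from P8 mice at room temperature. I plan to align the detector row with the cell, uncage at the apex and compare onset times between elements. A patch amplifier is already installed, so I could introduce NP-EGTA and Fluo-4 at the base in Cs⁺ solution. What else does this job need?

It needs a different way of loading. These cells carry the signal from apex to base about three times more slowly after whole-cell filling than when intact and AM-loaded. That difference comes from the preparation, so photodiodes will register it just as a camera does, and I could not call the patched speed normal. I'll leave the amplifier off, incubate the explants with NP-EGTA AM and Fluo-4 AM, and calculate speed in intact cells from the distance between sampled positions divided by the delay between their ΔF/F₀ onsets.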